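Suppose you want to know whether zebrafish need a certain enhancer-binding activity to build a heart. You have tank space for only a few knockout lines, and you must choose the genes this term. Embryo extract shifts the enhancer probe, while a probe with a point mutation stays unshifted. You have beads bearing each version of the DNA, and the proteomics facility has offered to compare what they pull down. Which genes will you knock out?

Your knockouts can only be as good as your protein list. If you simply compare one pull-down on each bead type, the factor may be lost among nonspecific binders. Some of it also sticks to mutant DNA, so striking out everything in the control can strike out the gene you need. You could spend a year raising the wrong fish.

So we bind twice, in opposite orders. Begin with embryos at the most active stage, and prefractionate the extract, because excess nonspecific binders can block capture. Adjust to gel-shift salt and titrate poly(dI-dC). Try 15 µg/mL, remembering that purer fractions need less. Prepare two portions of each bead type with matched DNA loading.

Split the extract equally. Give the experimental half mutant beads and the control half wild-type beads, for about an hour in the cold. Keep the supernatants.

Now comes the part to remember. The liquid from the mutant beads goes onto fresh wild-type beads. The liquid from the wild-type beads goes onto fresh mutant beads. Incubate again. Both halves have left sticky proteins behind, but only the control has left the factor behind too.

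This design has a short track record, so check it by gel shift. The first mutant supernatant should be active and the wild-type one nearly silent. If depletion is poor, add beads or repeat round one in both halves. If mutant beads take much of the activity, or it dies over two incubations, use another method.

Wash the second beads identically and elute with salt steps, which may need to reach 1 M KCl. Only the wild-type eluate should shift the probe. Submit its active fraction and the matching control, expect leftover background, and rank by spectral counts and distinct peptides.

Finally, translate the leaders in vitro and test them together as well as alone, since a subunit may be inactive by itself and lack any recognizable DNA-binding domain. They should reproduce the native shift and competition pattern, and antibodies against them should supershift the native complex. Those are the genes that get your tanks.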